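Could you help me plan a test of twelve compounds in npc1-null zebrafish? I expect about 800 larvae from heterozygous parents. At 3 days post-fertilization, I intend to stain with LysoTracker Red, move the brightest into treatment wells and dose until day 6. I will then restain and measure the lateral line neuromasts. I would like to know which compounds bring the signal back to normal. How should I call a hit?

Your hits depend mostly on which fish enter the wells. Just after staining, mutants barely outshine their siblings, and any sibling you plate will look like a cure on day 6. Select on dye retention instead.

1. Stain for an hour in darkness at 1 µM, including known wild types, and rinse three times.
2. **Wait two hours with the larvae in dye-free egg water**, dark at 28.5°C. The contrast develops as siblings lose their signal.
3. Under 0.16 mg/ml tricaine, confirm that wild types have faded, then pick larvae whose olfactory placodes remain bright. Expect roughly 200. Far more suggests they need fresh water and more time.
4. Rinse and plate them. Include vehicle-treated mutants, wild types, and mutants given 2.5 mM 2-hydroxypropyl-β-cyclodextrin as a positive control.
5. On day 6, expect untreated mutant neuromasts to be roughly one and a half times as bright as normal. Call a hit when the signal approaches normal and genotyping confirms the responders are homozygous.

Evidence for the sort's accuracy is thin, so genotype a pilot batch first. Also, neuromasts touch the water directly, so a hit does not establish systemic benefit.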